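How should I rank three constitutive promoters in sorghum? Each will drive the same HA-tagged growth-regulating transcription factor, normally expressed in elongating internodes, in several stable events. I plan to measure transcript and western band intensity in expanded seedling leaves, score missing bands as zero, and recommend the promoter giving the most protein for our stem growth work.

Validate the tissue first, or those zeros could penalize a good promoter. Constitutively expressed, tagged PLATZ1 is undetectable in expanded wheat seedling leaves despite plentiful RNA, yet shows up in young stems. In case your factor shares that habit, blot equal protein from leaves and elongating internodes, with nontransgenic and positive controls. For RNA-rich events with empty lanes, check for production by blotting their leaf protoplasts after two and four hours in 50 µM MG132 versus DMSO. Then rank the promoters on untreated, stage-matched internodes, provided these give a specific band.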